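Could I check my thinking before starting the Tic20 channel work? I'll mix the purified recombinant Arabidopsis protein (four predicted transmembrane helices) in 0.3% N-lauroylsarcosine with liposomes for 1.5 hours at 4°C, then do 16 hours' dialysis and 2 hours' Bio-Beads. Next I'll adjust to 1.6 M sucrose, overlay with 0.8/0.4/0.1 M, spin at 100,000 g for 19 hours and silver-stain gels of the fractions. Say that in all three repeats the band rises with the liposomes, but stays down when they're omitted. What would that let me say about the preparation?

I first ask what differs between the two gradients besides lipid. Without liposomes, Tic20 probably aggregates as detergent is removed, so aggregation need not be equal in both. But protein aggregates are denser than 1.6 M sucrose and would stay down in either tube. Residual sarcosyl could also differ, though after dialysis and Bio-Beads there should be far too little to float the protein itself. The rise therefore needs lipid.

Could Tic20 merely be stuck to the surface? Flotation alone cannot exclude that, but most of the protein would have to remain surface-bound through a 19-hour spin into protein-free sucrose. Weakly held material should tend to fall behind, and four hydrophobic helices losing their detergent beside a bilayer have good reason to enter it. I would expect superficial binding to be a minority contribution.

I would say that Tic20 reproducibly and stably associates with the liposomes, most likely by insertion, and that the preparation is suitable for starting channel work. To state integral insertion explicitly, I would show that it still floats after extraction with 0.1 M sodium carbonate. Folding, orientation and channel activity remain for the subsequent experiments, using protein-free liposomes taken through the same detergent treatment.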